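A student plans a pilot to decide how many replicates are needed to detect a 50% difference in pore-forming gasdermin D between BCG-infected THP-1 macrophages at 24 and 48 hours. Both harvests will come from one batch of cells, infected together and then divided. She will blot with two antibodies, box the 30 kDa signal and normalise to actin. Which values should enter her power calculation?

Unequal inocula would be the usual concern, but both harvests share one infection.

The weaker point is that everything within a size window counts as one substance. Compounds that migrate alike are then summed under the expected name. Fungal extracts illustrate this on chromatography plates, where another metabolite can sit level with the hormone auxin and be taken for it.

Her box could likewise enclose an extra fragment. The mean would be inflated and the variance would describe a mixture, so she could choose too few replicates.

In mycobacteria-infected THP-1 cells, the signal can comprise two bands, both detected by two antibodies. Only the upper corresponds to the pore-forming fragment. Each pilot gel should therefore carry a THP-1 reference made with 100 ng/mL LPS for four hours and 20 µM nigericin for 30 minutes. She should separate the bands on 12% Bis-Tris gels and calculate the mean and variance, across independent infections, from the band matching that reference alone.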